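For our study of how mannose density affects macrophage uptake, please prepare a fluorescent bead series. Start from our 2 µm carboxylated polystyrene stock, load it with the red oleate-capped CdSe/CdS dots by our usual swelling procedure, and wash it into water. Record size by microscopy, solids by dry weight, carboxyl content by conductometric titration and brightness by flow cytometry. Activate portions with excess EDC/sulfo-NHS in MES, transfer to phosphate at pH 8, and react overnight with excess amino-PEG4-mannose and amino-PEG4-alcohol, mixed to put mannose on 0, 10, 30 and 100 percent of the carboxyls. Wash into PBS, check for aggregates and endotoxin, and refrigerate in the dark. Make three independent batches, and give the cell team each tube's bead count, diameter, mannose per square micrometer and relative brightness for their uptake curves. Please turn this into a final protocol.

The cell team will plot uptake against mannose per square micrometer, yet nothing here measures mannose. I would be multiplying titrated carboxyls by the feed fraction and assuming complete coupling. With both amines in excess, what runs out is active ester and room on the surface. Hydrolysis competes with coupling at pH 8, and an overnight incubation cannot recover lost esters. Titration also counts groups that a proton can reach but a PEG chain cannot, possibly including residual oleate. The calculated density is therefore likely to be too high, perhaps severalfold, and three batches could agree while sharing that error.

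Competition between the amines worries me less. Their reactive ends are alike, so the series should keep its order and approximate proportions. Swelling could alter size, and coupling could dim the dots or cause clumping, but the planned measurements cover those when made on the finished tubes.

Measuring sugar lost from the supernatant would fail because so little of the excess is consumed. A milligram of beads offers about 29 square centimeters, enough for roughly five nanomoles at one mannose per square nanometer. The lowest mannose level might carry a tenth of that, so I need a sensitive assay of the bound sugar itself.

I will load three independent batches, wash into water, and record size, solids, carboxyls and brightness. I will activate with EDC/sulfo-NHS in MES, transfer promptly to pH 8 phosphate, and react overnight with excess amines containing 0, 10, 30 or 100 percent mannose linker. After washing into PBS and checking aggregates and endotoxin, I will refrigerate the tubes in the dark. From each, I will acid-hydrolyze a counted aliquot of about one milligram and quantify mannose by HPLC with fluorescent labeling, using zero-mannose beads spiked with linker as identically treated standards. Each tube will go out with its final count, diameter, relative brightness and measured mannose density, with the percentage labeled as feed composition.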